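At a glance, normal growth and spore counts would persuade me that a fluorescent tag on a fission yeast spindle motor is harmless. Yet the tag can partly disable the motor and distort spindles in the first meiotic division. Faulty spindles often finish anyway, so counting spores misses the damage.

Guide RNAs for imaging in zebrafish embryos can also be impaired by a label. A dye on the end that binds the Cas13 protein still glows, but target labelling can vanish, probably because folding or recognition is disturbed. In each case a label changes how its carrier works, and in the yeast the easy readout still looks fine.

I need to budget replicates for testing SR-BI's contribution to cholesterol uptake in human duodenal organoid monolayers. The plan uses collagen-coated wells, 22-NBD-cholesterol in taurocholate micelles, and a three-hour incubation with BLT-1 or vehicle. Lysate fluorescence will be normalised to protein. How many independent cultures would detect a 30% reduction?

That calculation assumes a labelled molecule keeps its parent's interactions, which an appended group can remove or add to. NBD corresponds to the motor's tag, and a bright lysate to the reassuring spore count. If the probe bypasses SR-BI, I would get a precise zero and wrongly dismiss the receptor.

NBD-cholesterol can hide SR-BI in micelle-fed Caco-2 cells, probably by entering passively: BLT-1 can leave it untouched while cutting 21-methylpyrenyl-cholesterol uptake by over 60%. Other labs' results are mixed, and organoids need their own check, so probe choice comes before sample size. I will pilot both at 5 µM in 5 mM taurocholate micelles, with and without 10 µM BLT-1. If both fall, I will see whether the fall persists without SR-BI. Then I will calculate replicates from the responsive tracer's effect and variance.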